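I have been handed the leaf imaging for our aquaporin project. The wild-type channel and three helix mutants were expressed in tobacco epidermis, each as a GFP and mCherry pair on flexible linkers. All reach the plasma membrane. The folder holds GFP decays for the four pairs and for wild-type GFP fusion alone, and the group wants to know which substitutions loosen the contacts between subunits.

My first impulse is to divide everything by that lone GFP sample, but it only tells me the unquenched lifetime of the wild type. Even a distant substitution can come with a baseline shift of a few tenths of a nanosecond, which rivals the quenching I am looking for. Correct localization doesn't exclude this. A longer baseline would hide FRET, and a shorter one would exaggerate it. Nobody knows how often it happens, so I have to measure it.

I will ask for eight infiltrations per session, covering each channel's GFP fusion with and without its mCherry partner, plus a non-interacting membrane pair for crowding. I'll compare the donor-only leaves first, keeping the compartment and settings fixed. Any construct outside replicate scatter gets sequenced and has its emission spectrum recorded.

Then I'll calculate E = 1 − τDA/τD for each channel, using its own amplitude-weighted lifetimes with acceptor (τDA) and without (τD), at low, measured expression. Until those leaves are imaged, I can't say that any contact is weaker.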